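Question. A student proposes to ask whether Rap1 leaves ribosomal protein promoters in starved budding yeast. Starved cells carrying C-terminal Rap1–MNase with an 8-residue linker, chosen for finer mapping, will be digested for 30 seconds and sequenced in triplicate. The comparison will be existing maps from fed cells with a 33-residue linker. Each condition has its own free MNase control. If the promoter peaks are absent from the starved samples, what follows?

Model answer. Starvation might change how accessible chromatin is to any nuclease, but the condition-matched free MNase controls are there to account for that.

What remains uncontrolled is that the two samples hold their detector on tethers of different lengths. A tether starts wherever the protein chain ends, which can be well away from the surface being probed. Take out enough slack and the detector may fall silent, although its carrier has not moved.

Rap1's C-terminal domain is predicted to sit above its DNA-binding domains, and that is where MNase is attached. With eight residues this fusion gives no detectable cleavage even without starvation, probably because it cannot reach the DNA, although that explanation is unproven. The peaks would thus be missing whether Rap1 stayed or left. The student would report eviction on the strength of a strain that doesn't cut, and triplicates would merely make the error look reliable.

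Nothing follows about starvation. A shorter linker is an unsafe route to finer mapping, so the student should use one strain, with the full 33-residue linker and its triple FLAG epitope, for both conditions. Before sequencing, fed cells should give a calcium-dependent genomic smear by about 2.5 minutes, when free MNase barely does. The culture should then be split, half of it starved, and both halves sampled between 10 and 60 seconds. Only a loss of peaks in that comparison would support Rap1's departure.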